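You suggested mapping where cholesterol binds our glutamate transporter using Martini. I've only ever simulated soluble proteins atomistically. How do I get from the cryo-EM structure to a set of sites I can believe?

Start with the complete assembly, normally a trimer. Repair missing side chains and short loops, remove detergent and modelled lipids, and orient it with PPM. Convert it with martinize2 using Martini 3, side chain corrections and an elastic network (700 kJ/mol/nm², 0.9 nm cutoff), merging the chains so the interfaces hold. The network locks the conformation, so simulate inward and outward facing states separately if both are available.

Use insane to embed it in POPC with 25 to 30% cholesterol, using the updated Martini 3 cholesterol parameters, 0.15 M NaCl and at least 3 nm of membrane on every side. CHARMM-GUI's Martini Maker is an easier alternative that also supplies run files. Minimise, equilibrate for about 100 ns while releasing restraints, then run five independently built 10 µs repeats at 310 K with 20 fs steps and semi-isotropic pressure coupling.

Discard the first microsecond, identify sites with PyLipID (try dual cutoffs of 0.475 and 0.7 nm), and compare them with a cholesterol density map. Believe sites that recur across repeats and all three protomers, show dozens of binding events and persist at 10% cholesterol. Occupancy alone misleads because cholesterol touches almost everything at 30%.

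Finally, look for matching density in the cryo-EM map, backmap the best poses with CG2AT for three 300 ns atomistic runs each, and test the survivors by mutagenesis.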